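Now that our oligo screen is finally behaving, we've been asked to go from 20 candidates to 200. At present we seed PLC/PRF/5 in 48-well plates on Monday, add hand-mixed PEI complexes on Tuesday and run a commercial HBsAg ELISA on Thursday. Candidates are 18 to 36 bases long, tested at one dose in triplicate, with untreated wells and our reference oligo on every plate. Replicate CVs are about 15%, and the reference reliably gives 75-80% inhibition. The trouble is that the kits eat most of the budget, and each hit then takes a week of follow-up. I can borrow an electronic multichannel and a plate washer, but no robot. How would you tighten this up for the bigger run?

Before scaling, test scrambled oligos spanning your lengths, matched for backbone, dose and PEI ratio. Branched PEI carrying unmodified DNA can lower secreted HBsAg regardless of sequence, by roughly half at 30-40 bases, so longer candidates could become false hits with normal viability. Your system may differ, but if these controls inhibit, switch to a carrier where they don't.

Then I'd move to 96-well plates and assay each candidate once, since a 15% CV is adequate for finding strong inhibitors. Transfect duplicate plates, freeze the second set of supernatants and use it to confirm the top 30. That takes roughly 300 ELISA wells with controls, instead of over 600.

Pilot your original 20 first, at about 10,000 cells per well, staying with 48-well plates if the ranking deteriorates. Dispense PEI by multichannel at a constant PEI:oligo mass ratio, grouping candidates by length. Fill edge wells with PBS, and put untreated, scrambled and reference controls on every plate. Score everything, including the reference, against length-matched scrambled controls.

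Read viability on the remaining cells to drop toxic hits immediately, then take the best ten through dose response together in one week. An in-house ELISA with a matched antibody pair is cheaper still, but only repays validation if more screens are coming.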